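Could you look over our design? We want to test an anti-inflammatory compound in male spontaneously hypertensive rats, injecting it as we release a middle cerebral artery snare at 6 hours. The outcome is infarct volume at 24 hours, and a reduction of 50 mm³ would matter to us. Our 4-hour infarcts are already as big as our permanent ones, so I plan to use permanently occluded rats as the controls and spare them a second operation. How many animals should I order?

Add a vehicle group released at 6 hours, and judge the compound against it. Late reflow can itself enlarge the lesion, so plan on those controls reaching about 1.5 times your permanent volume. Your 4-hour result tells you only that rescue has ended by then. A compound that removed a third of the late infarct would look useless beside permanent controls.

Keep the permanent group too. The overshoot rests on limited evidence, and other laboratories report mixed results, so compare the two untreated groups in a pilot.

For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (SD / difference)² + 1 rats. A provisional SD of 45 mm³ and your 50 mm³ difference give 14 before exclusions. Revise that using the pilot SD.

Match anesthesia and feeding, check glucose before release, and confirm reflow by eye. Take all brains 24 hours after occlusion onset, calculate volume indirectly, and report swelling separately. Residual edema may still contribute, so any claim of lasting protection needs a later endpoint.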